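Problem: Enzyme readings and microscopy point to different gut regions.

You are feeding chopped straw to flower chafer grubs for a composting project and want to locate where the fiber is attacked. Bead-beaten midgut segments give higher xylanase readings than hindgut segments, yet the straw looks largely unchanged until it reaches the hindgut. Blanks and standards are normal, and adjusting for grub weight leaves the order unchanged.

The midgut reading may be dominated by tissue enzymes, which probably cannot reach straw inside the peritrophic membrane. Bead beating mixes them with the enzymes that can.

Dissect fresh grubs and slit each region, membrane included, in cold buffer. Rinse all fluid and straw into one tube without scraping, and put the wall in another. Extract and assay them separately, then compare the contents' total activity per gram of grub. This explanation is not established for every species. A much smaller luminal share in the midgut than in the hindgut would support it.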